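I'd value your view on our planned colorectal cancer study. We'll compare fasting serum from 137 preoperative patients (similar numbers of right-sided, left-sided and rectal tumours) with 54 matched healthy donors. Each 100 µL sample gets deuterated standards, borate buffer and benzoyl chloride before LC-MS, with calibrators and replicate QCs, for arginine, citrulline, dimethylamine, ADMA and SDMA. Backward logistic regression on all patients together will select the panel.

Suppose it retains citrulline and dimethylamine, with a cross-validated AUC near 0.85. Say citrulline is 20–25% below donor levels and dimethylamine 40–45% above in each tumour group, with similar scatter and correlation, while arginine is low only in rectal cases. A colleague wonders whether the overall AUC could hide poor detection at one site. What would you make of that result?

Let's start with what would have to happen for pooling to hide a weak site. With a shared donor group, the overall AUC is the size-weighted average of the three site AUCs. We could get 0.85 from 0.95, 0.95 and 0.65, but the third group's scores would have to sit much closer to the donors'.

Now we write down what goes into that score: citrulline and dimethylamine. Both shift by about the same amount at every site, with similar scatter and correlation, so the three score distributions should nearly overlap. Arginine does vary by site, but it isn't in the panel, so it cannot pull those scores apart.

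Next we ask what separates patients from donors besides cancer. Matching deuterated standards, added before benzoylation, should largely cancel differences in reaction yield and ion suppression. They cannot cancel anything that happened before spiking. Bowel preparation or longer fasting could affect citrulline, while fish intake, kidney function or storage could affect dimethylamine. Poorer kidney function would tend to raise both, so it doesn't explain this pattern alone. To produce opposing shifts this large in fasting, matched groups, we would need a substantial systematic difference, and nothing described establishes one. We can check creatinine and collection records, but that bears on why the markers change rather than whether one site is being missed.

So we should read this as a panel that distinguishes patients from healthy donors about equally well at all three sites, with each AUC likely near 0.85. We can show your colleague by splitting the held-out scores by site and reporting AUC and sensitivity at one common threshold. With about 46 patients against 54 donors, each AUC will have a 95% interval of roughly ±0.08, so small gaps would mean little. The rectal arginine finding deserves a separate mention, but gives us no reason to abandon the pooled panel.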